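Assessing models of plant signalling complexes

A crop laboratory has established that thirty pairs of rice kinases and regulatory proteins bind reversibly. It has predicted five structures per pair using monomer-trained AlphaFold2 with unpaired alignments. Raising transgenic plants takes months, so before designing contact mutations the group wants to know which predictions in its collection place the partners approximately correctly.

The customary approach is to sort by AlphaFold's confidence, which can confuse roughly correct poses with wrong ones. Whole-model pLDDT mostly reflects folding. Interface pLDDT recognises very accurate models, but is scarcely better than pTM when moderately accurate ones also count. Interface energy discriminates better, probably because wrongly placed chains often make little contact.

1. Remove clashes with Rosetta FastRelax, holding backbone and side chains by unramped constraints to their starting coordinates. Enable input side chains, extra rotamers (-ex1, -ex2), hydrogen optimisation and His/Asn/Gln flips.
2. Calculate the cross-interface binding energy in InterfaceAnalyzer using REF15. Let this score drive the selection, provisionally accepting values at or below about −16 Rosetta units.
3. Average pLDDT over residues within 4 Å of the partner, assigning zero if there are none. A value above about 84 strengthens the case but is not required.

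The advantage has not held in every laboratory, and energies depend on interface size and relaxation protocol. Test both score and threshold on solved kinase complexes before committing to plants.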